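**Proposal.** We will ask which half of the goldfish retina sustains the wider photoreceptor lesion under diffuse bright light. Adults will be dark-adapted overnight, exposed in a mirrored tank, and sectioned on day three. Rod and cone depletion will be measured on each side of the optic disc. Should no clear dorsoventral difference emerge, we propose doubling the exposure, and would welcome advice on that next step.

**Review.** The comparison takes a recognisable structure to be the geometric centre. Any gap between the two moves signal from one total into the other, which can hide, create or reverse a difference.

Zebrafish illustrate the risk: their disc is so ventral that a largely ventral rod lesion counts as dorsal. For goldfish this is only a suspicion, but a smaller displacement could make an unequal lesion look even, prompting a needless increase in dose.

Remeasure before changing the light. Trace the complete retinal arc, and plot its midpoint, the disc and each subtype's lesion borders, using a fixed signal threshold for graded rod loss. Damage between disc and midpoint would confirm misassignment. Then compare halves within each fish, subtype by subtype, as extent from the midpoint divided by half the arc length.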